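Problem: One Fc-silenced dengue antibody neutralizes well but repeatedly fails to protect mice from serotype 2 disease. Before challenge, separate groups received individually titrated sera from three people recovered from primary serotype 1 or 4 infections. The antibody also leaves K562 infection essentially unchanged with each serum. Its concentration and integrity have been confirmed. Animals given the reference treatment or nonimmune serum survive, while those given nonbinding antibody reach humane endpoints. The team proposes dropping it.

Such results arise when an antibody blocks virus alone but cannot overcome the enhancing antibodies already coating it. Failure can mislead when enhancement comes from mouse serum or a fusion-loop monoclonal, because patients present different competitors. Here, however, the sera came from several suitable human donors, the cell and animal findings agree, and the controls behaved properly. Drop the candidate as proposed and record the sera used. Good neutralization does not outweigh these failures, and an additional mouse-serum experiment would not alter the decision.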